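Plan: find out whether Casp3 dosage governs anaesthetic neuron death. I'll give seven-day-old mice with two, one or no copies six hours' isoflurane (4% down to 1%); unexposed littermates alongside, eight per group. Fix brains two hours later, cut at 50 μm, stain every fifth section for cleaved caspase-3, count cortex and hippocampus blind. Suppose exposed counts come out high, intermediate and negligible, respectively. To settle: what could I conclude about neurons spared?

The antibody detects the cleaved product of the very gene I am deleting. Null mice will therefore score negligible whether their neurons live or die, and heterozygotes may score lower because each dying cell holds less antigen. Neurons could still die through caspase-7 or caspase-independent routes, so equal death in all genotypes could give exactly this pattern. Blinding and unexposed littermates cannot resolve that.

I could conclude that cleaved caspase-3 staining tracks gene dosage, but not that any neurons were spared. I will add silver or Fluoro-Jade staining for degeneration and, because death may merely be delayed, count surviving neurons stereologically in a later cohort against unexposed mice of each genotype.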